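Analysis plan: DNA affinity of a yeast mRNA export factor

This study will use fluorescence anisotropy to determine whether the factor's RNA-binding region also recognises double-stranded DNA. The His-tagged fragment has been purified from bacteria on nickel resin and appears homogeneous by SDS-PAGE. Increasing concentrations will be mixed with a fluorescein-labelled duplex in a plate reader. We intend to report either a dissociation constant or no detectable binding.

Titrate RNase-pretreated and mock-treated protein in parallel before interpreting any flat curve. Host RNA can persist even through denaturing purification and block DNA binding, whatever the readout. Start digestion at 0.5 units RNase A and 20 units T1 per 500 ng for 30 minutes at 37°C. Include duplex wells containing only the matching RNase doses, which could themselves raise anisotropy. A negative call requires soluble protein, no RNA on a stained gel, and A260/280 around 0.5–0.7 after removing digestion products. Should digestion fail or cause precipitation, try anion exchange or on-column urea washing and refolding.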